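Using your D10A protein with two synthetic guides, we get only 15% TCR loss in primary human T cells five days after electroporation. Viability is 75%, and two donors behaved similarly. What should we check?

Check the guide pair first. D10A works best with guides on opposite strands, PAMs facing outward and nicks about 40 to 70 bp apart. Both must nick, but cutting with wild-type Cas9 is an imperfect test of that, so compare pairs with the nickase in your cells before discarding a modest cutter. Target the constant region, ideally TRAC exon 1, since TRBC guides must cover both TRBC1 and TRBC2.

Next comes RNP assembly and delivery. Complex each guide separately at about two guides per protein for 10 to 15 minutes at room temperature, then combine. A reasonable start is 40 pmol of each RNP per million cells in 20 µL, with a twofold titration either way. Use end-modified sgRNAs, which resist degradation.

Activation also matters. Electroporate 48 to 72 hours after CD3/CD28 stimulation, with beads removed, and return the cells promptly to warm medium with IL-2. On a Lonza 4D, P3 buffer with EH-115 is a common choice. Your viability is reasonable, and day five is late enough to see loss.

In the same run, include a validated TRAC guide with wild-type Cas9, which should give over 80% CD3 loss. If that is low too, fix delivery or activation. If it works, try two other pairs and fresh nickase. If you need cells soon, use high-fidelity Cas9 nuclease or magnetically deplete the remaining CD3-positive cells.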